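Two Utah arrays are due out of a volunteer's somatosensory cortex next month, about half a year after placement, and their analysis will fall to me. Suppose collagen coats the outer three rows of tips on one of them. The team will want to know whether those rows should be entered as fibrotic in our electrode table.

I can't enter fibrosis on collagen alone, since human explants can carry the original pia on their tips. Before anyone cleans this one, I'll trace its vessels in second-harmonic images and align them, along with the grid, to the cortex photographed before implantation. Wherever the branches coincide, pia is present, with or without scar. I'll also pull those rows' recordings, as large spikes would argue that the tips did penetrate. Matched sites go into the table as containing native pia, and other coated sites as collagen-rich tissue whose origin is undetermined.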